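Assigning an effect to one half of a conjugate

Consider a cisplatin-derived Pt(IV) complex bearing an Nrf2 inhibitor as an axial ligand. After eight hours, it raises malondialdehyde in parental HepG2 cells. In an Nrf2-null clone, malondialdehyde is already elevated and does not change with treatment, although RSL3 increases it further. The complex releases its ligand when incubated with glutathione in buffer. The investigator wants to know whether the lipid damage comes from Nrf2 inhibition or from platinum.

The deleted gene helps supply the cell's reductants, and this complex must be reduced before either half can act. Without Nrf2, SLC7A11 expression and cystine import can fall, potentially slowing release. A flat response could therefore occur even if platinum caused all the damage. Nrf2 loss could raise resting malondialdehyde and slow activation together, while RSL3 merely rules out a saturated assay.

Begin with five matched treatments in each genotype: vehicle, complex, cisplatin, ligand, and cisplatin with ligand. Free cisplatin is essential, because a ligand-free Pt(IV) analogue would also need reducing. A clone that responds to cisplatin but ignores the complex may have a delivery or activation defect.

Next, tabulate basal malondialdehyde beside the fold changes. Measure absolute glutathione with and without treatment, expressing depletion as 1 − treated/vehicle. These values are context only. At least one Pt(IV) compound is reduced mainly by protein cysteines, so neither glutathione levels nor the buffer reaction tells you what happens in cells.

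Then perform the test that decides the matter. At perhaps 2, 8 and 24 hours, measure total cellular platinum for uptake, and intact complex and liberated ligand by LC-MS for release. The late sample catches delayed activation. Less release from similar uptake means activation is impaired. If both match between genotypes, the missing response supports Nrf2 dependence.

Finally, overexpress Nrf2 to examine the target without depriving cells of reductants. A response that shrinks yet survives suggests partial dependence. If the ligand alone lowers Nrf2 targets without raising malondialdehyde, call it a possible platinum sensitizer.

Findings on the need for glutathione vary between laboratories. Check your complex by depleting glutathione in parental cells with buthionine sulfoximine and remeasuring uptake and release. Leave the mechanism unassigned until the controls are complete.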